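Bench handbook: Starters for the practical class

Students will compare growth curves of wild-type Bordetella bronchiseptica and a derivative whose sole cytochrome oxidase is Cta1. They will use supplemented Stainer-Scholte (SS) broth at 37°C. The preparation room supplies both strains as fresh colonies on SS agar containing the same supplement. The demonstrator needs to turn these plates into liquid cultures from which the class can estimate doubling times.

Cta1-only cells fail in SS broth when they come directly from Bordet-Gengou blood agar. These colonies are already on SS agar, so inoculate as usual without another passage.

1. Pick at least three colonies per strain into separate broth tubes to obtain independent starters.
2. Shake at 37°C to keep them aerated.
3. Dilute the grown starters to an OD600 of 0.1 so that starting densities match.
4. Record OD600 and viable counts, since turbidity includes dead cells. Calculate doubling times from the exponential portion, expecting similar values for both strains.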